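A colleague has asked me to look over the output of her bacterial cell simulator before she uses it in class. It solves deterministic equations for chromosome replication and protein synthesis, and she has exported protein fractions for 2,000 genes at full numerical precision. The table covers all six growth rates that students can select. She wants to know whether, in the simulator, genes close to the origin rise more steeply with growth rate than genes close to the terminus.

With six laboratory cultures, I would worry that measurement error and the choice of media had distorted the slopes, and I would combine independent studies. These numbers, though, come from deterministic equations and cover every setting she is asking about. There is no noise to average away, and outside measurements cannot tell me what her program does.

One ordinary fit per gene will do. I will regress ln(fraction) on growth rate, plot the slopes against distance from the origin, and report the pattern as a property of the model.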